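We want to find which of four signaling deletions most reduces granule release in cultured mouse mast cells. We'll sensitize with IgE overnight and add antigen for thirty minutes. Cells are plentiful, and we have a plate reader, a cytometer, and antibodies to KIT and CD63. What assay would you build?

Before reaching for an antibody, consider whether its target belongs solely to the structure you're studying. Specificity is only known where someone has looked, and activity elsewhere gets misassigned. One supposedly kidney-restricted mouse deletion system also works in the spine, which possibly explains deformities attributed to kidney function.

CD63 occurs on endosomal vesicles as well as secretory granules. If a deletion spares those, you could overlook your strongest hit. In mouse neutrophils, depending on the pathway disrupted, CD63 may fall by only half when myeloperoxidase release ceases, probably because of other vesicles. Damaged kinase signaling can lower their resting CD63 as well. That's modest evidence from another cell type, so treat both as possibilities to test.

I'd rank on discharged cargo, for which β-hexosaminidase is the usual mast cell choice. Give each genotype wells with and without antigen, measure the percentage of total enzyme released, and subtract its own resting value. Stain parallel wells for CD63 and viability. Repeat with three independent cultures, and wherever the readouts disagree, base your release claim on the enzyme.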